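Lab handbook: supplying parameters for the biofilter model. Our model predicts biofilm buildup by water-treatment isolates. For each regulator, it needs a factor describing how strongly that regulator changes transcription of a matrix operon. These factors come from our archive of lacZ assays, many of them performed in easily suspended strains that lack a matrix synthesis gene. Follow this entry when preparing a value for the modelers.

1. Check the genotypes. A synthesis deletion can exaggerate or otherwise alter a regulator's effect on that operon, even when both compared strains carry it.
2. Where one was used, reassay wild type, both single mutants and the double mutant together under biofilm conditions. Such interactions are too poorly documented to correct by assumption.
3. Homogenize complete cultures, because clumps distort density. If that fails, normalize all strains to lysate protein.
4. Calculate activity without the regulator divided by activity with it in each background. Submit the matrix-intact ratio, because the modeled cells make matrix.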